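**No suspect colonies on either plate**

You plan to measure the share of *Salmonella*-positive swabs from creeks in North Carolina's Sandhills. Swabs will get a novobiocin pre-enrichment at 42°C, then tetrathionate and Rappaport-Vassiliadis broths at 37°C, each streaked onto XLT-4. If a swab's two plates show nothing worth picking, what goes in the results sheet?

Both plates come from selective broths held at 37°C. After a 42°C novobiocin pre-enrichment of southeastern US creek swabs, those broths leave some *Salmonella* undetected, which can remove a fifth or more of your positives.

Leave the entry open and streak the saved pre-enrichment directly onto XLT-4 at biosafety level 2. The ideal way to hold it meanwhile is uncertain, so start with refrigeration. After 24–48 hours at 37°C, purify suspect colonies and test them with *Salmonella* antiserum. Enter positive if any confirms, and otherwise enter not detected.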